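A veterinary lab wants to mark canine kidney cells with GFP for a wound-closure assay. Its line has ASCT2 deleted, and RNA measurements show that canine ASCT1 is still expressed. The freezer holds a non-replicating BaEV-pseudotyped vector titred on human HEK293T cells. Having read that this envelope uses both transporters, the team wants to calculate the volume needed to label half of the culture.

The titring cells have ASCT2, and the targets do not. A titre mainly reflects the best receptor available, so this one says little about entry through canine ASCT1. Human ASCT1 supports fusion yet gives roughly a thousandfold lower effective BaEV titre, or worse, while mouse ASCT1 works well. Neither establishes what the dog protein does, so a modest dose margin is only a guess.

Let MOI be the nominal units added per cell and r their relative efficiency. Independent entries average r × MOI, so the unlabelled fraction is exp(−r × MOI). Rearranging for the positive fraction f gives r = −ln(1 − f)/MOI.

Measure f at several doses on this exact line, alongside parental cells. Subtract background from identically treated cells lacking both transporters, and count about 100 positives per test sample.

Labelling half requires MOI = 0.69/r, and the volume is MOI × cell number/titre. Trust this only within the tested doses. If r is near 0.001, the implied MOI is about 700, so change to VSV-G.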